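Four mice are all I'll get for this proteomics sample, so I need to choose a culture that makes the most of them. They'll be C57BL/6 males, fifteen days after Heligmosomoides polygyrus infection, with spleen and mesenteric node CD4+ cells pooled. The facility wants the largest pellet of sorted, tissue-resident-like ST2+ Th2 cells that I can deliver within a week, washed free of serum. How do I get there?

My instinct is to get numbers by pushing the cells with the same kind of signal that first activated them. But a signal for division also influences identity. When the target is a later state of cells that have already been activated, a bigger culture can contain less of what is wanted.

That is what anti-CD3/CD28 does to Th2 cells primed by this infection, although how it does so is unknown. If it merely diluted the ST2+ cells, I could recover them on the sorter. In fact their absolute number falls along with their frequency, even when IL-33 is supplied, so I'd spend my four mice on a smaller pellet.

I'll use cytokines only. All the CD4+ cells go in, without ST2 preselection, because many negative Th2 cells turn positive. They get five days in uncoated plates at 0.5 million/mL, with human IL-2 at 100 U/mL and mouse IL-33 at 25 ng/mL. IL-4 and anti-IFN-γ aren't needed. Since yield is the priority, I'll accept a less well characterized product and include both IL-25 and TSLP at 25 ng/mL each, as one without the other gains nothing.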